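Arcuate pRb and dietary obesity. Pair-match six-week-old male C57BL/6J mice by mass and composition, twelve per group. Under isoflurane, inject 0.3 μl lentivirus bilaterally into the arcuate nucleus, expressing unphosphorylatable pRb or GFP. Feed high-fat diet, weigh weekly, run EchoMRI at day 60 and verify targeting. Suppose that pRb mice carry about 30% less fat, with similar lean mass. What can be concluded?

I first wonder whether growth could explain this, since six-week-old mice are still growing quickly. But the groups share an age and matched starting composition, and are measured at nearly fifteen weeks. Growth differences would need to favour one group systematically, and stunting sufficient to remove 30% of fat should also reduce lean mass.

Then I consider what else the procedure does. Isoflurane briefly suppresses feeding, the needle and fluid injure a little tissue, and lentivirus and its buffer can provoke local inflammation, but both groups receive all of these. GFP is not perfectly inert, and arcuate damage can cause obesity, so could the controls be unusually fat? They would need about 43% more fat from GFP toxicity alone, implying a substantial lesion. That is unlikely with this small injection at comparable titres, and the targeting sections should reveal it. EchoMRI involves only brief, shared restraint.

I would conclude that expressing unphosphorylatable pRb in the arcuate region limits fat accumulation in these male mice on a high-fat diet, while preserving lean mass. That supports a role for pRb phosphorylation in dietary obesity, although it leaves open which cells are responsible, whether intake or expenditure changes, and whether the effect requires this diet.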